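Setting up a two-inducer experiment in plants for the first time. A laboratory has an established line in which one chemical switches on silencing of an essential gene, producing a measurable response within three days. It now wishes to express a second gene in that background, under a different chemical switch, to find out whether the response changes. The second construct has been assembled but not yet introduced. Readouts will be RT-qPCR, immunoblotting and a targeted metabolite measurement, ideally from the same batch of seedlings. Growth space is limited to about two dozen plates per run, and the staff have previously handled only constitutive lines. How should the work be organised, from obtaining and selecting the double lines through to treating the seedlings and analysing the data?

Transform the second construct directly into the established silencing line, then compare mock, each inducer alone and both together in the double line and its parent. First confirm that the constructs have different selection markers and that the switches do not share an operator. Crossing in a separately characterised line is better if the same insertion is also wanted in a wild-type background.

Assuming Arabidopsis, allow eight to ten months. Select about 20 T1 plants, keep inducible lines segregating 3:1 in the T2, and take two or three with little leakiness to homozygosity. Recheck silencing in each generation, because an added T-DNA, especially one sharing a 35S promoter, can shut down the original construct.

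Next, pilot dose and timing. Keep the established silencing treatment and test the second inducer over a range, typically 0.1 to 10 µM for estradiol or dexamethasone, blotting at 6, 24 and 72 hours. Choose the lowest reliable dose. Confirm that neither chemical triggers or weakens the other switch, and that the silencing sequence does not match the second gene.

For each run, use one double line and the silencing parent, with four treatments and three plates each, making 24. The parent given both inducers reveals whether the second chemical itself alters the response. Estradiol, for example, can dampen unfolded protein response markers while silencing and metabolite accumulation remain intact, mimicking a transgene effect. Other responses may be unaffected, so check yours in the parent from the first run. If space runs short, drop the unsilenced groups before this control.

Grow seedlings on nylon mesh for seven days, then lift them onto fresh treatment plates with identical solvent, ideally 0.1% or less, and randomise positions. Apply both inducers together by default. Starting the second gene a day earlier better tests prevention, while starting it later tests reversal.

Harvest on day three at a fixed hour, pooling each plate as one sample. Grind it frozen and split the powder, allowing roughly 50 mg each for RNA and protein and 100 mg for metabolites, so all three readouts describe the same material.

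Perform three independent runs, then confirm with a second line. Analyse ΔCt values, using two stable reference genes, and log metabolite levels with genotype and both inducers as factors and run as a block. The key result is an interaction between inducers that differs between the double line and the parent, with knockdown equally strong. A similar change in both lines points to the chemical and gives no evidence of an effect of the second gene.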